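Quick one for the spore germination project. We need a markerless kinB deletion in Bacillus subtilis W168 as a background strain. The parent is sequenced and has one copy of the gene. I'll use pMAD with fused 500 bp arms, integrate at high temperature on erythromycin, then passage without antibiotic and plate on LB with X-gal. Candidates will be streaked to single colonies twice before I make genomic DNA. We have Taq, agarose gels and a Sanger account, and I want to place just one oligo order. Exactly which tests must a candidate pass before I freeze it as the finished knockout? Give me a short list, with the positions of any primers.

The second crossover can either delete kinB or restore wild type, and both outcomes give white, erythromycin-sensitive colonies. Those phenotypes therefore establish only plasmid loss. Together they make a backbone PCR unnecessary.

To read the locus, your primers must sit outside the cloned arms, since primers within them would also amplify the deletion allele from residual plasmid. Placing them about 100 bp beyond each arm gives roughly 1.2 kb from the deletion and 2.5 kb from the parent, both manageable with Taq. The arms could carry PCR errors into neighboring sequence, including kapB, but Sanger reads from both ends should cover them and the junction. Sequencing the bulk product averages out Taq's own scattered errors.

That proves a correct deletion allele exists, which is slightly different from proving kinB is gone. Your sequenced parent rules out a pre-existing second copy, and two streaks make a mixed colony unlikely. Neither excludes a copy retained during construction, through duplication of the region or reinsertion of excised DNA, which carries the intact gene. Outside primers would miss a displaced copy and could favor the short allele over a duplicated long one. I consider this a small risk, but testing absence directly takes only two more oligos in your order.

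Freeze a candidate that passes four tests. It is white and erythromycin-sensitive. Primers 100 bp outside each arm give only the roughly 1.2 kb band. Sequencing that product with both primers confirms the junction and arms. Primers about 300 bp apart, wholly inside the deleted sequence, give nothing from that same DNA while amplifying the parent. I would be very confident in that strain.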